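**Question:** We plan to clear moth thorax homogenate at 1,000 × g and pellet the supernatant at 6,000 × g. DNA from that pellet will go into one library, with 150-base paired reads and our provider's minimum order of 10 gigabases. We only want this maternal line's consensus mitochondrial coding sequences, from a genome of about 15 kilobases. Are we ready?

**Best answer:** You're picking a fraction by spin force alone, so other things that sediment similarly will come along under the mitochondrial label. In moth thorax, much nuclear DNA outlasts the first spin, perhaps in small or broken nuclei. Your pellet will be no richer in mitochondrial DNA than the tissue, and could be fourfold poorer. People short of reads should discard it and collect from its supernatant at 13,000 × g.

To hurt you, though, that dilution must leave too little coverage. Whole tissue gives roughly 0.6% mitochondrial reads. Even a quarter of that, from 10 gigabases, is 15 megabases, or about 1,000-fold coverage. That is far more than a consensus requires, and a cleaner sample wouldn't reduce a minimum order. Run the plan as written.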